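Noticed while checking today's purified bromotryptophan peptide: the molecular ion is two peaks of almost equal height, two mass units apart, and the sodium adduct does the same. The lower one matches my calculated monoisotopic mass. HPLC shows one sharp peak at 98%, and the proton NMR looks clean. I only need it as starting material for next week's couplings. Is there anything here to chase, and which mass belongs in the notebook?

There's nothing to chase. That pair is just what one bromine should give, because bromine-79 and bromine-81 are almost equally abundant. The sodium adduct contains the same bromine, so it shows the same pattern. With a matching mass, 98% by HPLC and a clean NMR, the peptide is ready to use.

For the notebook:

- Record the lower peak as your found mass, beside the calculated monoisotopic value for the same ion, and specify bromine-79.
- Note the upper peak as its bromine-81 partner, with the roughly 1:1 ratio.
- Use the average molecular weight for weighing and equivalents, including the counterion if you isolated a salt.

Keep today's spectrum and trace for comparison next week. If your couplings replace the bromine, the pair will disappear, which makes leftover starting material easy to spot. Debromination removes it too, so check the actual mass: that by-product sits 78 Da below your lower peak.

Until then, store the peptide dry and dark at −20 °C, and let the vial warm up before opening it.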